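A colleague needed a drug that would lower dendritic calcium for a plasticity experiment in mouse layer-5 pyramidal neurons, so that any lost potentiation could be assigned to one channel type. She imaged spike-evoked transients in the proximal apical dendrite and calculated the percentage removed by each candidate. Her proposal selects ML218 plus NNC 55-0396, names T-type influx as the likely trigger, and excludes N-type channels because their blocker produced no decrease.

Measure the spike at the imaged site under each drug before assigning plasticity to a channel. Your percentages assume an unaltered waveform. The T-type pair can reduce spike height and hence other channels' influx, while N-type block can broaden the spike through lost BK activation, concealing a real contribution.

Compare heights and widths using 20 kHz voltage imaging. If height drops, leave the T-type share open. Retest N-type block after silencing BK with 1 μM iberiotoxin, using 1 − both/iberiotoxin for that broader spike. These effects are not found consistently across labs, so confirm them locally.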